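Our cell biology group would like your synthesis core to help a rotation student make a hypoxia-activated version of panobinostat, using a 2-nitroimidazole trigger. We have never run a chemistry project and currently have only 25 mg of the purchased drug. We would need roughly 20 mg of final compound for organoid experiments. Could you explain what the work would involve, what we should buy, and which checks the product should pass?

This is feasible with a chemist's supervision in about six to eight weeks, but you need more material. Your 25 mg could give at most 35 mg of product, and realistically 5 to 10 mg, so keep it as your biological control. The compound is known as NI-Pano, so check whether it can be bought.

1. Buy or have us make 500 mg of panobinostat's carboxylic acid precursor, with Boc groups protecting its amine and indole. Buy 500 mg of 5-(chloromethyl)-1-methyl-2-nitroimidazole, and benzyl bromide for a nonreleasing control. Confirm that routine reagents and preparative HPLC are available.
2. The student would form the hydroxamic acid, attach the trigger using sodium hydride in cold DMF, remove the protection and purify. The order matters because putting the trigger on hydroxylamine first gives an unstable reagent. Rehearse on 25 mg, especially the deprotection, because the indole is acid sensitive. Both drug and trigger need handling as cytotoxics. Sodium hydride in DMF can decompose violently, so keep batches small and never heat them.
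3. Require NMR confirming attachment through oxygen, accurate mass, and at least 95% HPLC purity. Measure free panobinostat separately, aiming below 0.1%, because traces can obscure hypoxia selectivity.
4. Confirm stability in your organoid medium for the full exposure, then compare drug release and histone acetylation in cells at 21% and 0.1% oxygen.

Store aliquots frozen and dark. Stain some organoids with pimonidazole too, since large ones can have hypoxic cores that activate the compound in your normoxic controls.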